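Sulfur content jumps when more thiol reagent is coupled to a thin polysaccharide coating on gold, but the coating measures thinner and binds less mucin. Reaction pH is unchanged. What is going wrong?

Most likely the thiol reagent is penetrating the coating, binding to the gold and displacing the polysaccharide. Much of the extra sulfur then comes from small molecules on the metal, while less polymer remains to bind mucin.

The other candidate is collapse of the film, since heavy substitution can remove charge and create disulfide crosslinks, leaving fewer free thiols and less room for mucin. This mainly reduces wet thickness, whereas displacement also reduces dry thickness.

To distinguish them, expose a coated sample to your highest thiol concentration without coupling agent, alongside a buffer control. Thinning and sulfur uptake point to displacement. In XPS, look for a stronger gold signal and gold-bound sulfur near 162 eV, as free thiols and disulfides both appear around 163.5 to 164 eV. Film loss can begin before the 162 eV peak is detectable. If 5 mM TCEP for 30 minutes restores swelling and mucin binding after rinsing, crosslinking is responsible, so lower the substitution and use degassed buffers with 1 mM EDTA.

For displacement, thiolate the polysaccharide in solution, dialyze thoroughly, check it with Ellman's assay and then coat fresh gold. If you must couple on the surface, anchor the polymer covalently to a dense, long-chain thiol monolayer and keep the reaction short and dilute. Run a concentration series and reject films with lower dry thickness or clearly more gold signal than the buffer control. Among the rest, choose the lowest concentration at which the 164 eV sulfur levels off. Switching to a disulfide reagent is unlikely to help, because disulfides also bind gold.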